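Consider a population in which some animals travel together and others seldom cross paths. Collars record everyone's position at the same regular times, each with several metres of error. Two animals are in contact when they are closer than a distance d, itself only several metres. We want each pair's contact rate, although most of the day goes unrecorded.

Fitting tracks individually fills the gaps but displaces two animals' fixes by vectors a and b. Their observed separation r becomes r + a − b, which can exceed d in length. Displacements persist, so every minute around an observed contact can fail.

Assign one window per fix, counting it if any predicted minute is within d. Then

predicted count = raw count + windows gained − windows lost.

Near-strangers have almost nothing to lose, whereas constant companions have few empty windows to gain, so losses can dominate. Therefore, calculate both terms for every pair, and report raw rates too wherever companions decline.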